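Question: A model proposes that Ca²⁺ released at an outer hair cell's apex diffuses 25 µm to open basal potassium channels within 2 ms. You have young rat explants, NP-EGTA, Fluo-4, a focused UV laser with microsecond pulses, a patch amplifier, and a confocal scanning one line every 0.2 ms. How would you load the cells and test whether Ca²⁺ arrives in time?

Model answer: Time resolution might seem the obstacle, but ten scans fit within the deadline. More interesting is that the natural choice, whole-cell loading, acts on the transport being timed, and any such probe can displace the baseline. An attached pipette can slow Ca²⁺ spread about threefold, probably by renewing the chelating cage.

That matters only if an error of this size could reverse the verdict. The model requires over 10,000 µm/s, hundreds of times the speed in intact cells. Even unbuffered Ca²⁺ diffuses only a micrometre or two in 2 ms. Slowing may well occur, but it cannot explain such a shortfall.

I would therefore patch at the base with 1 mM NP-EGTA and Fluo-4, which also lets me record the potassium current. I would flash the apex, confirm local release, and scan along the axis, expecting no basal Ca²⁺ rise by the deadline.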